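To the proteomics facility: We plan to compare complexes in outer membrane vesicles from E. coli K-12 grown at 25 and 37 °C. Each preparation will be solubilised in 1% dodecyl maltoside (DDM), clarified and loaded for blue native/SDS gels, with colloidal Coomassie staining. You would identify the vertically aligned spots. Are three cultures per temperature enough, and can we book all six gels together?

Three is a reasonable start, but the booking depends on something earlier. Your only cleanup removes insoluble matter, although most of the unwanted material will be in solution by then. When such material interferes with a separation, it does so in every replicate, and adding replicates recovers nothing.

Your supernatants will contain the vesicles' lipid. Comparable extracts from one Bacteroidetes species can smear badly, with lipid the suspected cause. If yours do too, we would have few distinct spots to cut, and you could miss a temperature effect even in an abundant complex.

Washing before loading helps in that species, so please book a pilot to see whether it helps in yours. Set aside some untreated extract. Dilute the rest about tenfold in cold native buffer with 0.5% DDM, and return it to its starting volume on a 100 kDa regenerated cellulose ultrafilter at about 3,000 × g. Wash a portion again, remeasure protein, add dye and compare equal loads. Then schedule all six samples with whichever treatment gives compact spots for the fewest washes.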